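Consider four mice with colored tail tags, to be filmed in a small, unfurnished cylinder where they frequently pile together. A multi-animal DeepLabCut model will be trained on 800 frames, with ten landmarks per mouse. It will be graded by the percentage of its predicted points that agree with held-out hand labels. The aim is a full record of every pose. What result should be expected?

This system may decline to answer, yet it is graded only on the answers it gives. Such a grade stays high when difficult cases are omitted.

The difficult cases here are the piles, where multi-animal mode drops points, probably in assembling them into mice. Expect a flattering percentage alongside a patchy record. If a frame had 40 true points and the model returned 20, with 18 correct, it would score 90% while recovering only 45%. More training frames would do little to close that gap.

Grade instead by correct points divided by all hand-labeled points. To raise that figure during contact, use the tags in a single-animal project (`multianimal=False`), defining 40 parts such as `blue_neck`, one per mouse and landmark. Reuse the annotations under these names, making sure that piles are well represented. Evaluate crowded and uncrowded scenes separately, expecting more correct keypoints in the former and little change in the latter.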